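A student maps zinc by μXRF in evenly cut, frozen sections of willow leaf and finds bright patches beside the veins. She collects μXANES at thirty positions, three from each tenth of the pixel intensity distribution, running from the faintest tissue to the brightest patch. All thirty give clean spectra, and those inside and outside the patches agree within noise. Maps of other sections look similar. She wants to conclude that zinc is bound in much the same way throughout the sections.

**Question 1. When can agreement between bright patches and their surroundings mislead?**

It misleads when only fairly zinc-rich positions give usable spectra. The supposed background points are then moderately enriched, and dilute tissue goes unmeasured even though it may contain most of the metal. In that case, the patches must be compared with bulk XANES, which could show a different dominant ligand.

**Question 2. Could dilute tissue have been missed in that way here?**

No. She obtained clean spectra from every tenth of the intensity distribution, including the faintest tissue. Because the sections are evenly cut, low counts mean low loading. Her points therefore span the concentrations that hold essentially all the mapped zinc.

**Question 3. How should she finish the analysis?**

She should read the agreement in the ordinary way. She can normalize the spectra, fit them with common standards and a common energy calibration, and report similar speciation across the sections, within the uncertainty of the fits. She needs no additional bulk measurement to support that conclusion.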